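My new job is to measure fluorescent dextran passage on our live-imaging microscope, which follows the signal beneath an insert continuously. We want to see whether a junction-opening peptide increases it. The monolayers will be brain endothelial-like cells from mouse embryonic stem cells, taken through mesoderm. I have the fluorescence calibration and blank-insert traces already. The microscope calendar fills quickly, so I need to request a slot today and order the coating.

Request day 7 or 8 after seeding, and order collagen IV and fibronectin. I cannot see junctions open clearly if they have never closed. At two days, when many human iPSC cultures peak, my controls would still leak, and laminin-511 would leave even week-old layers with about half the resistance. So I'll change the retinoic acid medium each morning and watch resistance climb towards 350–400 Ω·cm², without worrying about low early values. Imaging belongs on that plateau, somewhere in days 5–10. Only one line underpins this timing, so I'll check ours first.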